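# Testing fed release from HPMCAS-HF dispersions

Tablets of amorphous pretomanid, a fast-crystallizing drug, at 20% loading in HPMCAS-HF sustain supersaturation in standard fed intestinal medium at pH 5.8. At pH 5.0–5.5, acidity limits release to about crystalline solubility, and drug crystallizes in the undissolved matrix. Fed cynomolgus monkeys reportedly have an intestinal pH of 5–6, so the standard test misses much of their range.

The dispersion outperforms crystalline drug in fasted monkeys. With food, expect roughly 30% less exposure than when fasted and a peak many hours later, with wide variation between animals, so include blood samples between 8 and 24 hours. Food instead raises exposure from crystalline drug by about half. Low intestinal pH is a possible explanation for the loss that has not been shown. Food might instead hold the tablet in the stomach, where it could gel or crystallize, so passing an intestinal test does not establish good fed absorption.

Test fed release at pH 5.0, 5.5, 5.8 and 6.0 in FeSSIF V2, using paddles at 37 °C. Stir at 75 rpm, because 150 rpm can hide slow release from gelling tablets. Express dissolved concentration, C, as S = C/Cs, where Cs is the solubility measured after stirring excess crystals in the medium for 48 hours at 37 °C and ultracentrifuging. Load about twice Cs so that supersaturation can show, which for pretomanid is 30 mg in 150 mL.

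A workable fasted gastric test is one hour in FaSSGF at pH 1.6, followed by fasted intestinal medium at pH 6.5. Examine undissolved solids by X-ray diffraction or microscopy. Crystals alone do not signal poor exposure, since dispersions that crystallize in gastric medium can still outperform crystalline drug in fasted animals.

The pH threshold depends on the formulation. Adding the base tris extends enhanced release down to pH 5.5, but those tablets gel and release slowly, and their fed absorption is not established. Standard medium is adequate for crystalline pretomanid, whose release is unchanged across pH 5–6, and some other enteric dispersions reportedly show little food effect. Whether this screen predicts fed exposure is not established, nor is its reach to other drugs, polymer grades or species.

Start by comparing release rate and plateau for your tablets and crystalline drug at pH 5.0 and 5.8. If only the dispersion drops, complete the range, inspect the residue and prioritize fed/fasted dosing with matched dosage forms. Otherwise, test prolonged, gently stirred gastric exposure. If you cannot test, treat fed exposure as unknown and give the dispersion to fasted animals.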